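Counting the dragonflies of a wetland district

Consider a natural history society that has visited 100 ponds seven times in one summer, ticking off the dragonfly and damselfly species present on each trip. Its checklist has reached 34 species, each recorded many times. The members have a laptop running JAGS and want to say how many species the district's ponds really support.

Richness can be estimated by adding all-zero species to a multispecies occupancy model and summing binary inclusion indicators. Choose a Beta(0.001, 1) inclusion prior and normal priors with SD 2.25 for the logit-scale community means.

Intuition says that such plentiful records should converge easily. In this setup, however, the largest R-hat values for richness, from 1.5 to infinity, belong to surveys that overlooked almost nothing, because their indicators mix very slowly. Other samplers or priors may behave differently.

Begin, therefore, with a pilot fit. A species with occupancy ψ and detection probability p escapes notice with probability [1 − ψ(1 − (1 − p)^7)]^100. Average this across the fitted community.

A result near zero, likely here, calls for varied starting indicators, a look at every richness trace, and separate diagnostics for the hyperparameters. More iterations are no assured remedy, so tell readers if chains remain stuck. A result above roughly 15–20% carries another warning: mixing tends to be better, but the estimate is broad and frequently too large.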